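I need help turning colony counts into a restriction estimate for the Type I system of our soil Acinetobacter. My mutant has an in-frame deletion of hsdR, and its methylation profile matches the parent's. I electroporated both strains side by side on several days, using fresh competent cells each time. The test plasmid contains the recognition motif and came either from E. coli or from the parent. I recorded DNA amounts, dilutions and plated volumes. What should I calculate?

Use the ordinary mutant-to-parent ratio. That comparison can mislead when a deletion takes away the methyltransferase, because a methylation-dependent nuclease may become active and replace the missing barrier. You removed only the restriction subunit and methylation is unchanged, so that concern does not apply. Your existing strains are sufficient.

1. For each electroporation, divide the colony count by the fraction of the recovery culture plated, allowing for dilution, and then by the micrograms of DNA added.
2. For each day and DNA source, subtract the parent's log10 efficiency from the mutant's.
3. Average those differences across days and calculate a t-based confidence interval. Treat independent cell preparations as the replicates.
4. Raise ten to the mean and to both limits. For the E. coli preparation, this gives fold restriction and its interval.
5. Check that the parent-derived preparation, whose sites are protected, gives a ratio near one.

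A large ratio with unprotected DNA shows strong exclusion. If its interval sits tightly around one, report that the system restricts this plasmid little under your conditions.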